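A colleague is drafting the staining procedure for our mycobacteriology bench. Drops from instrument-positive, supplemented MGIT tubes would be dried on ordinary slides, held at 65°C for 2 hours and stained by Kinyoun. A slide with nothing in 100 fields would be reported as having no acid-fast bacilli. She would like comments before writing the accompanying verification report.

As drafted, this will miss roughly a third of positive cultures. UV-C after heating removes nearly all such errors. Her report can safely say, "UV-C forms an albumin film that survives staining and is likely to retain bacilli." Saying that trapping is the established mechanism, or that one exposure suits every lamp, would overreach.

She should add UV-C, starting from 10 minutes at about 3.5 mW/cm² or at least 4 hours under a cabinet's germicidal lamp, and verify it against paper-covered duplicates before issuing the procedure.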